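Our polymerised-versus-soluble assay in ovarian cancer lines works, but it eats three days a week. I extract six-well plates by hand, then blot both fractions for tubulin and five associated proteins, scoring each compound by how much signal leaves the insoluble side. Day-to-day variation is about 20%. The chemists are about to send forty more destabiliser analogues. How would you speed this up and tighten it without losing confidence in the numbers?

I'd move to 96-well immunofluorescence, rank compounds on retained tubulin, and save the associated proteins for the best analogues.

1. Seed about 10,000 cells per coated well, starting with one line. Test eight threefold dilutions in duplicate for one to two hours. Forty compounds fit on ten plates, including vehicle, 10 µM nocodazole and a reference curve on each.
2. Extract for two minutes at 37 °C in your stabilising buffer with 0.1% Triton, then fix in 4% formaldehyde. Dispense gently with a multichannel in a fixed order, since timing and temperature probably drive your variation.
3. Stain tubulin and DNA, measure intensity per cell, and flag wells with cell loss.
4. Normalise to each plate's controls and fit EC50s from three independent days. Aim for Z-prime above 0.5 and control CVs near 10%.
5. Before screening, check that six previously blotted compounds, spanning weak to strong, rank similarly.

Validate each associated protein by eye before scoring its loss. Some, notably dynein and dynactin, relocate to detergent-resistant structures and can rise despite complete depolymerisation.

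Without an imager, use an in-cell western with DNA normalisation. Dot blots are another option for specific antibodies that fail on fixed cells. Confirm the best five compounds and one inactive analogue across your other lines with the original blot assay.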